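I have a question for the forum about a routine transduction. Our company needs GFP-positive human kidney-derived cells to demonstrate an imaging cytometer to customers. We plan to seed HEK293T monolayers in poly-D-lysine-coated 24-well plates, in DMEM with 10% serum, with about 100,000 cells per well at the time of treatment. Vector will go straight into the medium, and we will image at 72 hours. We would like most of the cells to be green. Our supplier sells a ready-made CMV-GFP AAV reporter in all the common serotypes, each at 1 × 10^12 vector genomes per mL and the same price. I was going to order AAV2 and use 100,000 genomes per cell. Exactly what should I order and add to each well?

Let's start with the volume. We have 100,000 cells and want 100,000 genomes each, so we need 10^5 × 10^5 = 10^10 genomes. Dividing by 10^12 per mL gives 0.01 mL, or 10 µL. Assuming 500 µL of medium, that is 10/500, or 2%, so the storage buffer should be harmless.

Could another serotype serve us better at the same price? The reputations of AAV8 and AAV9 come from their performance in animals, and both tend to be weak on cultured monolayers. AAV2 attaches to heparan sulfate, which HEK293T cells display, and enters them efficiently. Ordinary fetal bovine serum doesn't prevent that, and vector arriving from above meets the cells' exposed surfaces whatever coats the plastic.

Might we have too few working particles? Genome counts overstate infectivity, but if we assume only one in a thousand is effective, we still have 100,000/1,000 = 100 per cell. Even ten times worse would leave ten, enough to reach most cells.

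What about timing? A single-stranded genome needs a second strand before it expresses, but these permissive cells do that well within 72 hours, and CMV is very strong in them. Division will dilute the vector, though. Assuming daily doubling, we get 2 × 2 × 2 = 8 times as many cells, leaving 100/8, or about twelve effective genomes each. Our pessimistic case would be marginal, so that sum alone guarantees nothing, but AAV2's well-established efficiency in this line makes that case unlikely.

So we should order the AAV2 CMV-GFP as planned and add 10 µL of undiluted stock to each well, mixing gently and leaving it in the medium. Each 100 µL ordered covers 100/10 = 10 wells. We can be highly confident that most cells will be green at 72 hours, with brightness varying from cell to cell.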